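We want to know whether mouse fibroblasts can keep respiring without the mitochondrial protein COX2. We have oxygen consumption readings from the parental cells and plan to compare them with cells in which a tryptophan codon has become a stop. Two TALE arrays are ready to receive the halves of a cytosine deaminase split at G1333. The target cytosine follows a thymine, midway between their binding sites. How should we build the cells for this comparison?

Respiration reflects surviving intact genomes, so weak editing can make COX2 seem dispensable. Editing requires the deaminase halves to reunite, and their arrangement favours one strand, probably by setting how the enzyme faces the helix. Arbitrary assignment therefore risks weak editing. G1333-C belongs on the TALE recognizing the strand opposite the target. This tryptophan's cytosine is on the heavy strand, so give the light-strand TALE G1333-C and its partner G1333-N. Evidence is limited, so test the reciprocal. Stray edits could also impair respiration. If they are elevated, lower expression with a 3′ ribozyme, T2A linkage or both, then recheck target editing.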